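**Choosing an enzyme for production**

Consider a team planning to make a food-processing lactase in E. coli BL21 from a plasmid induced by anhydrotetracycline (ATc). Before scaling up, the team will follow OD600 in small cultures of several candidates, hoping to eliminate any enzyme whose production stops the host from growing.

Inducing at inoculation risks discarding a good enzyme. In E. coli CFT073 in LB, 0.2 µg/mL ATc added that early slows cells carrying empty pASK-IBA3plus or pASK-IBA5plus, without significantly affecting plasmid-free cells. Addition at OD600 0.5 avoids detectable slowing and still exposes growth arrest.

Whether BL21 behaves likewise is unsettled, so take the later timing as the starting point. Induce candidates and empty vector at OD600 0.5, retaining untreated portions. Confirm that the two empty-vector curves overlap, then reject candidates that stall while the induced empty vector grows on.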